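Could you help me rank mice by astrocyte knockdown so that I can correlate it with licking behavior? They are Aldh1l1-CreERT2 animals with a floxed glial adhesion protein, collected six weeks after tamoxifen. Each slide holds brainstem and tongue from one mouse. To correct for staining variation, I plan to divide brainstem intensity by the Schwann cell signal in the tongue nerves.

Change the denominator before ranking. Aldh1l1 is detected in tongue Schwann cells, and this driver can lower floxed protein in those nerves. If both tissues lose signal, your ratio understates knockdown and may scramble the ranks. Instead, express each background-subtracted brainstem value relative to brainstem from tamoxifen-treated Cre-negative littermates stained alongside it. Treat tongue as a second outcome, since deletion there could affect licking too. Evidence is limited to one protein, so co-stain your tongues for Aldh1l1 and S100 and compare glial target intensity between genotypes.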